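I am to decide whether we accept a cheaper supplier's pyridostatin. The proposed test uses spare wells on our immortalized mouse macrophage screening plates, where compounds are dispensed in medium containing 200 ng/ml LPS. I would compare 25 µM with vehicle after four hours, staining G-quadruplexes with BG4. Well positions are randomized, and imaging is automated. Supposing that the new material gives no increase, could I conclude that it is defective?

Spare wells raise the question of plate-position bias, but randomization takes care of that.

What bothers me is that this test inherits an active ingredient from an assay built for something else. A failure tells me about quality only if good material would pass under the same conditions. If the extra ingredient interferes with the process that produces the signal, good and bad material can give the same answer.

The inherited ingredient here is LPS. It drives transcription, which opens DNA and allows quadruplexes to fold. Possibly the ligand traps those structures, transcription stops, and few remain by fixation. I can't be sure of that explanation, but the error would run towards rejection. I could return a sound batch and commit us to the dearer supplier for nothing.

Even active pyridostatin can fail to raise BG4 staining in these macrophages when LPS comes with it or before it. Co-treated cells still show cytokine suppression, so the missing signal isn't evidence of missing activity. I could not call the material defective.

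I will ask for wells in plain medium and compare vehicle with the new pyridostatin at 25 µM for four hours, with our current lot alongside. For three independent experiments, I will divide each lot's mean intensity per nucleus by the vehicle mean. Only if the current lot consistently raises the signal in unstimulated cells, and the new one doesn't, will I reject it.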